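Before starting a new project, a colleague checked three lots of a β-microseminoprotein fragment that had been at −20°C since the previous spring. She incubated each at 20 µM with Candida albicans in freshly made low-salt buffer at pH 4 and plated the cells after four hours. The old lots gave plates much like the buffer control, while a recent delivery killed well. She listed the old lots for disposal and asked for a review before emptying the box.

Calling these lots dead would confuse a lack of killing as stored with permanent damage. These peptides can lose activity in the freezer and regain it with EDTA, most likely because the chelator removes trace calcium bound to them. Her fresh acidic buffer would not have stripped that calcium away. The recent delivery shows that the assay works, but it cannot reveal an inhibitor in another vial.

She should hold on to the box and repeat the assay as follows.

First, she should prepare each lot both alone at 20 µM and premixed with 20 µM EDTA. All lots can share a buffer control and a 20 µM EDTA control, which is essential because EDTA can inhibit yeast by itself. The recent delivery with EDTA will serve as the positive control and, provided it has the same sequence, set the passing level.

Next, she should add about 10,000 cells to each replicate tube, match the volumes, confirm pH 4, and plate after four hours at 37°C.

She should then calculate two percentages. Killing as stored is 100 × (1 − peptide colonies / buffer colonies). Recoverable killing is 100 × (1 − mixture colonies / EDTA-only colonies). A lot that passes on either measure stays, with a label if it depends on EDTA. If her project cannot tolerate a chelator, only the first measure establishes suitability.

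A lot that fails both deserves another attempt with 40 µM EDTA against a 40 µM EDTA control. Disposal is justified when failure repeats, the positive control kills, and EDTA alone does not.

The role of calcium in storage losses is inferred, and complete recovery is not assured. She can check any rescue by adding 0.5 mM calcium chloride to one mixture tube and 0.5 mM magnesium chloride to another. Killing should disappear only with calcium.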